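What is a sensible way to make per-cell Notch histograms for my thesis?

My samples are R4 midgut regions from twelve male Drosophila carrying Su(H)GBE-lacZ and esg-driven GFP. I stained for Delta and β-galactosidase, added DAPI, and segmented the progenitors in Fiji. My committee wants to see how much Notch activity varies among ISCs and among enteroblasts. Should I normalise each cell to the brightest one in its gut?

Best answer: No normalisation will recover the ISC distribution from those images. ISCs do signal through Notch at a low level, but Su(H)GBE-lacZ fails to register it. The width of your ISC histogram would mostly reflect background variation.

Repeat the experiment with E(spl)mβ-lacZ. Enteroblasts express it strongly, and ISCs generally express a little, which disappears when Notch is depleted. This fits with mβ being among the most abundant E(spl) transcripts in ISCs. Borrow the stock if necessary, and do not substitute m8, which has Notch-independent inputs.

You need two controls beside the reporter flies. Animals lacking the reporter define staining background. Reporter animals with Notch RNAi tell you whether the dim signal comes from Notch. Drive the RNAi with Dl-Gal4 or esg-Gal4 plus temperature-sensitive Gal80, and transfer adults from 18°C to 29°C for up to seven days. Give the controls the same temperature history, and match reporter dosage.

Your staining panel can stay. Call the small Delta-positive cells ISCs and the neighbouring Delta-negative GFP cells enteroblasts, ignoring β-galactosidase when you classify. Tune acquisition on trial guts until ISCs are distinguishable from reporter-free cells. If that clips the enteroblasts, collect a lower exposure too and cross-calibrate using cells unsaturated in both.

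In Fiji, erode your masks in three dimensions to reduce light from adjacent cells, then calculate:

Corrected intensity = cell mean − median of matching reporter-free cells.

Put all values into the histograms, with controls alongside and no positivity cutoff. Expect enteroblasts well above ISCs, and RNAi-treated ISCs near zero. Also inspect normal ISCs that touch no bright cell. They should retain signal, which matters because knockdown creates ISC-like clusters and removes the enteroblasts that could cause spillover.

Tell your committee that the evidence behind the reporter is qualitative, and validate this analysis against your own controls. The histograms show accumulated reporter protein, which may not scale linearly with Notch activity.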